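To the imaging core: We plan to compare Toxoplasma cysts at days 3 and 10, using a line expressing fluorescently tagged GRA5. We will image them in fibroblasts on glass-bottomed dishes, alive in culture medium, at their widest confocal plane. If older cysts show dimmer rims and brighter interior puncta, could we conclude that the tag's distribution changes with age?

Reply: A peripheral protein fading in one group raises the question of whether preparation removed it, just as splitting ribosomes with EDTA releases proteins that truly belong to them. In stained cysts, even 0.01% saponin left in the buffers can strip GRA5 from mature specimens and mimic inward movement. Immunostaining therefore calls for a 10-minute pulse, with more strongly permeabilized partners to reveal young walls.

That loss requires detergent, and your living cysts will meet none. You could conclude that the fluorescent tag is distributed differently in older cysts. Go ahead with your usual acquisition settings, subtract background, and compare rim-to-interior ratios between the ages.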